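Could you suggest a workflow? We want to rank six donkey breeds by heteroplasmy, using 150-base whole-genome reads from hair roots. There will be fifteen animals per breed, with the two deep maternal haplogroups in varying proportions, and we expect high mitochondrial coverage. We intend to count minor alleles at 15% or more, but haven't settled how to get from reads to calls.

Your groups vary in background composition, and the measurement involves comparison with a standard. If background itself adds to the reading, a ranking partly sorts by background. Wheat researchers meet this when one side of a leaf registers wetter than the other, probably because their optical water index also senses tissue structure.

For you, the background is maternal ancestry. With a single reference, breeds rich in the opposite haplogroup would drift up the ranking without necessarily having more true heteroplasmy.

Aligning to another deep lineage can greatly inflate mixed-site counts, and your coverage, your cutoff and strict mapping quality won't protect you. Make a preliminary mapping just to assign haplogroups. Choose a complete reference near the root of each, and run every sample against both separately to gauge the bias. Use deduplicated, properly paired primary alignments, mapping quality above 30 and base quality of at least 20. Then count sites, filter animals and rank breeds from each donkey's alignment to its own haplogroup.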